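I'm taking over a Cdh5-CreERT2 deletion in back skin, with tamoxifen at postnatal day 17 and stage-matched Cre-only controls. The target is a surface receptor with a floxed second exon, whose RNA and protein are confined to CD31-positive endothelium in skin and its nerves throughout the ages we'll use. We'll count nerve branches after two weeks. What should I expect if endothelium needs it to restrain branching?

I'll be naming the responsible cell from a driver's label, and labels can cover more populations than advertised. Smooth muscle actin flags activated fibroblasts in mammalian hearts, yet picks out other cells in injured zebrafish hearts.

This driver does recombine skin perineurium, which expresses VE-cadherin, and receptor loss in that sheath can change branching. Ordinarily I couldn't choose between sheath and vessel without a more selective driver.

But that ambiguity requires the other cells to have a product to lose. This receptor is confined to endothelium, even within nerves. Cutting a silent gene out of perineurial, Schwann or mural cells deprives them of nothing.

If the hypothesis holds, I expect more branches in mutants, and can read that as an endothelial requirement. I'll go ahead with this driver and the planned controls.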